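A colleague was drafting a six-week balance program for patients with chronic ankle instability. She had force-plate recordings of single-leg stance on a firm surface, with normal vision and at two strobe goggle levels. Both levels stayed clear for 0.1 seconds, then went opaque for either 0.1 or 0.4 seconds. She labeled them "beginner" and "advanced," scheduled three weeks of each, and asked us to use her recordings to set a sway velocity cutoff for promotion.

These recordings come from goggles that raise the level by lengthening the dark interval, which hides more of the scene but also slows the flicker. The occluded fraction is opaque / (clear + opaque), and the frequency is 1 / (clear + opaque). Her patients would therefore move from 50% at 5 Hz to 80% at 2 Hz, which need not be a promotion.

In this task, healthy adults' sway has usually leveled off by about 50% occlusion. People with unstable ankles may even sway more at her beginner setting, although the evidence for that is thin.

Before choosing a cutoff, she should rename the settings "fast" and "slow," calculate 100 × (condition − baseline) / baseline for each patient, and examine the paired difference between settings. If fast always came first, practice could make slow look easier, and she needs new recordings in counterbalanced order.

Unless slow proves harder, both settings belong in one stage. She can build the next stages with progressively softer foam, checking that each raises velocity in her patients.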